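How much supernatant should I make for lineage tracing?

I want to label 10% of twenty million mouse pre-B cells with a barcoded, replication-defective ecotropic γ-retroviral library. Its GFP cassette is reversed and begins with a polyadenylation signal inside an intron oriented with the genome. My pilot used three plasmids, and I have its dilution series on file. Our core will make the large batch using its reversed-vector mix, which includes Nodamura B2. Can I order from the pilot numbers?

An order scaled straight from the pilot could leave you short of barcoded founders, because the core's mix may give a weaker stock. **Ask them to drop B2.** That protein helps when opposing transcripts form double-stranded RNA. Your intron heads off the pairing by terminating the GFP transcript in producers, and adding B2 on top can reduce titer. Support for this penalty is limited and its mechanism is unknown, so don't apply a guessed correction factor.

Work toward the order this way.

1. Check the map. The insert belongs 10–30 nucleotides past the reversed promoter's transcription start, with the signal trimmed to spare genomic RNA. Splice sites flanking the packaging signal could cause missplicing and would be my first suspect if the pilot was weak.
2. Have the core reproduce your transfer, packaging and envelope mix. Warn them that the producers should show hardly any GFP, so they don't discard good plates.
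3. Take pilot dilutions below 20% positive, ideally on your pre-B cells. Multiply the positive fraction by cells seeded and divide by mL of supernatant to get transducing units (TU) per mL. Positives should be as bright as with an insert-free vector if the intron is being removed efficiently.
4. Calculate the dose. Labeling 10% takes −ln(0.9), or about 0.105 TU per cell, which comes to 2.1 million TU. Divide that by your titer. A stock at one million TU/mL would require 2.1 mL. Order extra, and titer the final batch before using it.
5. If the core wants any supplement, ask for at least three matched pairs of preparations, changing one ingredient and filling the DNA difference with empty plasmid.

Keep the ecotropic envelope as well. VSV-G lets spliced progeny enter human producer cells, where they may regenerate double-stranded RNA. Restricting endosomal acidification might help, but both that and B2's effect would need fresh testing, and your pilot would no longer predict the volume.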